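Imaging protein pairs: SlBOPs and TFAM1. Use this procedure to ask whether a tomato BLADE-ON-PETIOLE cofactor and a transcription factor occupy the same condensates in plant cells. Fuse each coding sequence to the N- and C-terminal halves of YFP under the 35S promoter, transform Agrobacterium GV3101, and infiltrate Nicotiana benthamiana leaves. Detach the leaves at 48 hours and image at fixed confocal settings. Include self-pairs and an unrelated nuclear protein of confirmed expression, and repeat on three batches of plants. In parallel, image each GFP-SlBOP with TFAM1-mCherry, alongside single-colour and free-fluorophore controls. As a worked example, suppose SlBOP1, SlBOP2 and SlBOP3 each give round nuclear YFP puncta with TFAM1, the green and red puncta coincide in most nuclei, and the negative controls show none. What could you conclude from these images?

Let's start with what makes the light. Split YFP fluoresces when its halves come close enough to fold together, and once assembled it is essentially irreversible. It could therefore trap brief encounters and encourage clumping. If the proteins shared no compartment, we might still get YFP puncta, but the separately tagged GFP and mCherry versions would be diffuse or sit in different spots. Here they coincide without that molecular staple. Our single-colour controls address bleed-through, while the free fluorophores and the expressed unrelated protein argue against tag effects and indiscriminate trapping.

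Could a leaf protein be bridging the partners or recruiting both? It could, since Nicotiana has relatives of each. However, both partners are strongly expressed from 35S, so a one-to-one bridge would have to be unusually abundant to keep up. More importantly, even if a host scaffold helped, they would still occupy the same bodies in plant cells, which is what we asked. Bridging would matter only if we claimed direct binding or that the pair suffices to form condensates.

So we can conclude that SlBOP1, SlBOP2 and SlBOP3 each associate closely with TFAM1 and occupy the same nuclear condensate-like bodies when expressed in N. benthamiana leaves. The two imaging methods support each other, and that reading stands. Whether the bodies are liquid, form from purified proteins alone, or occur at native levels in tomato are separate questions.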